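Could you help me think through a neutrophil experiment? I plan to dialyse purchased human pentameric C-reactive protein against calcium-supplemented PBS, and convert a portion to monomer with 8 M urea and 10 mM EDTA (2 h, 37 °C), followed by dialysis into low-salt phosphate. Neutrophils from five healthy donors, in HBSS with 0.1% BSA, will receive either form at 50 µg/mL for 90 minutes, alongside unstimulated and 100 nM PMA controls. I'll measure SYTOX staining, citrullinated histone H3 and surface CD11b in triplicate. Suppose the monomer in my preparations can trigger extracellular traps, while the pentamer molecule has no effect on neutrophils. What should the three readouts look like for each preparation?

Endotoxin could accompany either preparation, but neutrophils respond poorly to traces without serum LPS-binding protein. Producing traps within 90 minutes would take heavy contamination, which is unlikely with purified protein and clean buffers. Both forms also share one stock, so its endotoxin might nudge CD11b in both without creating a monomer-specific response.

PMA should raise CD11b strongly, although its SYTOX signal may only be starting and its citrullination can be weak.

Expect the monomer to raise all three readouts, with more SYTOX-positive extracellular DNA, citrullinated H3 and surface CD11b, varying in size between donors. The pentamer should stay close to unstimulated cells on all three.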